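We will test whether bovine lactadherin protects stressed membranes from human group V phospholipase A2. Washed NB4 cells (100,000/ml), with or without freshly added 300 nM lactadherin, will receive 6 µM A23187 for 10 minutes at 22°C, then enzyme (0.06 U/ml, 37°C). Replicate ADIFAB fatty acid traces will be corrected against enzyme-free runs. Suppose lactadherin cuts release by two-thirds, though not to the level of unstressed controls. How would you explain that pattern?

Calcium entry through A23187 scrambles the plasma membrane, exposing phosphatidylserine and loosening lipid packing. Both changes favour group V phospholipase A2. Lactadherin binds phosphatidylserine tightly and can therefore cover the surface where the enzyme would dock. At this cell density, accessible phospholipid is roughly a few tenths of a micromolar, providing perhaps a few nanomolar binding sites. Lactadherin at 300 nM is in large excess, so a shortage is unlikely to explain the residual activity.

One concern is that A23187 fluoresces in the same region as ADIFAB, and background in a ratio measurement is not fully removed by subtracting an enzyme-free trace. However, both stressed samples contain the same ionophore, so their responses should be scaled similarly. The comparison with unstressed cells is less exact, but constant background would tend to compress the stressed signals and is unlikely to create their excess over controls.

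Another concern is that lactadherin might bind released fatty acid and hide it from the probe, an effect that enzyme-free runs would miss. It would have to take up about two-thirds of the otherwise available product. That is unlikely for a protein that recognizes phospholipid headgroups, provided the preparation contains no carrier albumin. Adding known amounts of oleate to each complete mixture would check both concerns.

The likeliest explanation is therefore real but partial protection. Lactadherin masks phosphatidylserine-rich regions and restricts enzyme access, without restoring the resting membrane. Group V enzyme can also bind and hydrolyse phosphatidylcholine-rich surfaces, so disordered areas that lactadherin covers poorly remain better substrates than unstressed membrane. The remaining third reflects basal hydrolysis plus this residual susceptibility, although it should not be read as a precise measure of phosphatidylserine-independent activity.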